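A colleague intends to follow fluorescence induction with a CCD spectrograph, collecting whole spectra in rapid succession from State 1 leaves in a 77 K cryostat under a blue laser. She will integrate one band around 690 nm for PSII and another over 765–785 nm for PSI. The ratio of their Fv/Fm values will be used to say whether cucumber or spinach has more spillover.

The acquisition is suitable, but the PSI band should be chosen from the spectra. In both species under these conditions, Fv/Fm passes through a minimum close to 750 nm. Her band sits on the rise beyond it and will give higher apparent spillover. Lingering PSII emission could explain the rise, as could a wavelength dependence in PSI's own Fv/Fm, so the minimum carries no guarantee of purity.

The spectrograph supplies the check without extra samples. For each species she should extract R = Fv/Fm at 690 nm and every 10 nm between 730 and 780 nm, then try a band at the minimum. If her original band has a higher R, both belong in the report.

Her ratio also assumes that direct PSII emission makes up none of the band's Fm. She should call that share γ and present S = [R(λ)/R690 − γ]/(1 − γ) over 0–0.20, a practical range for 760 nm. Each species needs its own γ, since identical values always leave the ranking intact.

The work should proceed, with the species ranked only if their order withstands unequal shares.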